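Measuring the voltage at which a current reverses is meant to identify the ion carrying it. In tiny immune cells from mouse tumours, though, leak distorts that voltage, so demanding the textbook value would probably exclude many real proton currents. I take from this that an identity test undercounts wherever the measurement itself spoils the identifying mark.

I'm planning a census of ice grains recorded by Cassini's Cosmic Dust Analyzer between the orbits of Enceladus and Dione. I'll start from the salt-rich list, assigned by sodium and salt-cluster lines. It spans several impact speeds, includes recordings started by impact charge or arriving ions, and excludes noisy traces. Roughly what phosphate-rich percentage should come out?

Here too, how a record is made could decide whether it passes, penalizing grains with only one identifying mark. Na⁺ corresponds to the reversal voltage, and ion triggering to the leak, since it usually cuts that line off. Chloride- and carbonate-rich grains stay recognizable by their clusters. Phosphate-rich grains lack those and apparently never make the list. The sizes are empirical and rest on few events, but I might get about 1% where 2.5% is nearer the truth.

Leak can be subtracted, whereas my missing line can't be restored. I'll check that phosphate favours impact-triggered records, then calculate its percentage wholly within them, with an exact binomial interval. This could overcorrect if phosphate grains trigger on impact more readily, so I'll also crop those spectra just after Na⁺ and reclassify. The phosphate ones should drop out while the others remain.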